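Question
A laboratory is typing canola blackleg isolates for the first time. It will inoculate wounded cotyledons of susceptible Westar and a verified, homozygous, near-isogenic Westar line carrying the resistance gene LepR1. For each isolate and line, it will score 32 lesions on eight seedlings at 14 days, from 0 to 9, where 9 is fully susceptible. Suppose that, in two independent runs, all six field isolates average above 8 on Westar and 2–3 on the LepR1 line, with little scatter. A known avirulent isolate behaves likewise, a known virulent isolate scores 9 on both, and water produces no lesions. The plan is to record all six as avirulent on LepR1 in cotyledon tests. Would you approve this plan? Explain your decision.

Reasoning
Your decision depends on whether anything other than recognition through LepR1 could plausibly produce those low scores, so it helps to try the alternatives against the results.

Weak inoculum or poor infection conditions would be the first suspects in a laboratory new to the assay. However, every field isolate scores above 8 on Westar, so each can cause full disease under your conditions. The LepR1 seedlings might instead be generally hard to infect, but the known virulent isolate scores 9 on them. Wrong or segregating seed is also a poor explanation, because the line is verified and homozygous, the avirulent control responds correctly, and there is little scatter.

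Could another resistance gene be responsible? That would be a serious concern with an unrelated cultivar. Here the comparison is with a near-isogenic line in the same Westar background. A linked donor gene remains conceivable, but nothing points to one, and both reference isolates behave as LepR1 predicts.

The 32 lesions are not independent, since they come from eight seedlings. Even so, counting the seedling as the unit leaves a consistent gap of more than five points, reproduced in a second run. Inexperienced scoring could move a borderline result, but is very unlikely to confuse small, restricted lesions with extensive tissue collapse. Scores of 2–3 are an ordinary resistant reaction on this scale, and the clean water control shows that wounding alone does not explain them.

Finally, six identical outcomes might seem suspicious, but isolates from a population where avirulence is common can easily agree, and the virulent control shows that the assay can return the opposite answer. Cotyledon reactions need not predict adult stem canker or reveal the exact fungal allele, but the proposed record claims neither.

None of these alternatives holds up as a reason to delay, and I am confident in the classification. Yes, I would approve the plan as written: record all six as avirulent on LepR1 in cotyledon tests.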